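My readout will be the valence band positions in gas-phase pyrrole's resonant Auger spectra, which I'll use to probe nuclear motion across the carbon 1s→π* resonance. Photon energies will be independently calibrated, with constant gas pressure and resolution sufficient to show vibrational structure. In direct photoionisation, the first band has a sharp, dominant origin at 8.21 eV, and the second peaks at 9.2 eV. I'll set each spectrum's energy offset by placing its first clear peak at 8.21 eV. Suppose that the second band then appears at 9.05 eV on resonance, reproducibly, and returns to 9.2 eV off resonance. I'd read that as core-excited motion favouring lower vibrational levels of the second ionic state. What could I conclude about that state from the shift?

The proposed mechanism is physically reasonable, since a carbon core hole lives for several femtoseconds, long enough for nuclear motion to redistribute vibrational intensity. Constant pressure limits pressure-dependent shifts, and reproducibility argues against random drift. Independent photon calibration fixes the excitation energy, but the electron energy scale still rests on assigning the first clear peak to 8.21 eV.

That assignment is secure in direct photoionisation, where the origin dominates. On resonance, however, the first ionic state is also populated through the core-excited state, so the motion invoked for the second band can reshape the first. Its origin may weaken until the first clear peak is a vibrationally excited level. Good resolution does not guarantee that a weak origin will be recognised.

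The size and sign of the shift make this a serious risk. An interval of 0.15 eV is about 1,200 cm⁻¹, roughly one ring vibrational quantum. If a peak truly at 8.36 eV were placed at 8.21 eV, an unchanged second band would move from 9.2 to 9.05 eV. This error would be reproducible and would vanish off resonance as the origin regained dominance, just as described.

The result would therefore establish only that the separation between the two chosen features shrinks by 0.15 eV on resonance. The change could lie in the first band, the second or both, so it would not show that lower vibrational levels of the second state are favoured.

I recommend replacing the per-spectrum alignment with an independent reference, such as the 3p line of admixed argon recorded at each photon energy. The shift should be attributed to the second state only if it persists on that scale.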